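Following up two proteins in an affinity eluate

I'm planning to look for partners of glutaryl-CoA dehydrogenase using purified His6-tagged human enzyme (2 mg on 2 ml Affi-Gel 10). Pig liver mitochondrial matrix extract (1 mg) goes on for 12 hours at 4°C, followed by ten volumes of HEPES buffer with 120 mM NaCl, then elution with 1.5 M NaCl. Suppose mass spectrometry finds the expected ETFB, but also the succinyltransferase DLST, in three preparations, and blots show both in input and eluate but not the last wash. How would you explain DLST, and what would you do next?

Let's start with where DLST sits in metabolism. We know it as the E2 core of 2-oxoglutarate dehydrogenase, but it also serves the 2-oxoadipate dehydrogenase complex, with DHTKD1 as E1. There it makes glutaryl-CoA, the substrate of GCDH. So we can draw DLST on one side of GCDH, supplying substrate, and ETF on the other, collecting electrons.

Could both simply stick to the beads during those 12 hours? Hydrolysed Affi-Gel esters leave carboxyl groups that could hold proteins until we add salt, and neither a clean last wash nor three repeats would exclude that. To explain our result, though, quenched agarose would have to retain both through ten volumes of near-physiological salt. It is usually a low-binding support, and we would expect indiscriminate sticking to bring a crowd of abundant matrix proteins. Recovering the known electron acceptor and the preceding enzyme favours binding to GCDH, provided they aren't just two names in a long list resembling the input.

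We should also ask whether something bridges the interaction. DLST forms a large 24-subunit core carrying other enzymes, so an associated subunit could make the contact, and multivalency could hold a weak interaction on a dense column. That is plausible enough to limit what we say about directness and affinity, but it would still be an association.

Our best reading is therefore that DLST is a credible GCDH partner, possibly helping to hand over glutaryl-CoA, although binding alone doesn't demonstrate channelling. Next, we run the same extract over quenched blank beads and an unrelated His6 protein, expecting much less DLST and ETFB, and search our spectra for DHTKD1, OGDH, DLD and ETFA. Then we test direct binding with purified DLST and GCDH, and confirm the association in cells by reciprocal co-immunoprecipitation or a mitochondrial proximity assay.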